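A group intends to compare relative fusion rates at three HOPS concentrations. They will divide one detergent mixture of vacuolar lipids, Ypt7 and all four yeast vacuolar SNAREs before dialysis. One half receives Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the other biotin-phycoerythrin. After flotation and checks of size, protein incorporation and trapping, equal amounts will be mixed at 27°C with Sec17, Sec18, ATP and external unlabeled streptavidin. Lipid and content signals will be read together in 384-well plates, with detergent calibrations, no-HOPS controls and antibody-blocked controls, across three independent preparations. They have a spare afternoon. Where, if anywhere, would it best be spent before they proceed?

Both vesicle populations carry all four SNAREs, so they will form cis complexes that must be disassembled before pairing between membranes. Sec17, Sec18 and ATP are supplied for that purpose, and HOPS and Ypt7 provide tethering and support assembly. These are the conditions for which the reconstituted vacuolar fusion reaction was designed, including its lipids and the 27°C incubation.

The paired readout relies on having the two lipid dyes together in one membrane and the two content probes in separate lumens. That arrangement holds here. Fusion dilutes Marina Blue-PE and NBD-PE into unlabeled membrane, relieving quenching, while biotin-phycoerythrin meets Cy5-streptavidin and produces energy transfer. The lipid and content pairs occupy sufficiently different spectral regions to be read in the same well. Splitting the mixture while it is still in detergent lets each half trap its own probe as vesicles form, and the protein probes are too large to escape through ordinary dialysis membrane.

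Leakage could imitate content mixing, but flotation removes untrapped probe and external unlabeled streptavidin captures escaped biotin-phycoerythrin. Hemifusion or lipid transfer could imitate fusion in the lipid channel, but would lack the accompanying content signal. The no-HOPS and antibody-blocked wells reveal signal arising outside the intended pathway, and detergent calibrations set the scale. Differences between the halves in size, protein incorporation or trapping are already being measured.

Converting fluorescence into absolute numbers of fusion events would require more, since vesicles can fuse repeatedly and some encounters join vesicles with identical labels. The aim, however, is relative rates. Every HOPS concentration receives the same vesicle mixture, so the proportion of silent initial encounters is shared, as is the nucleotide state of Ypt7. Three independent preparations will show whether the comparison survives batch variation. A plateau or decline at high HOPS would itself be a result of the titration.

No assumption of the assay appears to have been broken, and the spare afternoon need not go to another control. The group should proceed as designed.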